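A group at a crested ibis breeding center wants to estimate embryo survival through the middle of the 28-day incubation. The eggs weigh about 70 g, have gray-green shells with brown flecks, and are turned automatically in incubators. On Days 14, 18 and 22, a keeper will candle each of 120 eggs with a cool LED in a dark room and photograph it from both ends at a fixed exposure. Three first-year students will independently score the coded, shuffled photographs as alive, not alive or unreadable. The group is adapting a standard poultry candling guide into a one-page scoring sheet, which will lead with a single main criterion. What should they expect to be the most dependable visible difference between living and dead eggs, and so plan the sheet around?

Poultry guides usually identify a living embryo by its branching red vessels, supported by movement. Still photographs remove movement, so the sheet depends on what light can reveal through this particular shell. A cool LED makes heating a minor concern, and coding and shuffling limit scorer bias, but neither helps if the feature being scored never reaches the camera.

Vessels stand out in a white hen's egg because hemoglobin absorbs blue and green light that the surrounding tissues transmit. A gray-green, brown-flecked shell filters that light too. Green shell color generally comes from biliverdin, which absorbs red and violet-blue light, while brown protoporphyrin flecks superimpose their own dark pattern. Fine vessels will therefore probably be faint and broken up. By Days 14 to 22, the growing embryo also blocks much of the remaining light, and a fixed exposure cannot compensate for darker eggs.

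A sheet led by visible vessels would then send many living eggs into the dead or unreadable categories. Survival would look too low, and might appear to decline simply because healthy embryos become more opaque. All three students could agree, since they would share the same misleading rule.

What remains visible through such a shell? The air cell stays comparatively bright because it contains nothing to absorb the light. In a living egg, the embryo and its membranes form an extensive dark field that meets this space at a crisp border. After death, growth stops and the membranes deteriorate, tending to leave a blurred border and paler, unevenly cloudy contents. These coarse features should survive the shell's filtering, although they develop slowly enough that recent deaths will sometimes pass as alive.

The sheet should therefore lead with a large, dense shadow sharply bounded at the air cell, and should never count invisible vessels as evidence of death. Confidence in this criterion is moderate, and lowest at Day 14, so the scores should be checked against eggs that later hatch, which were certainly alive in every photograph.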